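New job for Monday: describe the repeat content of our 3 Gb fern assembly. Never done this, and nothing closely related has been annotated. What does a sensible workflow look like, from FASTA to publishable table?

Build a repeat library from the assembly itself, then annotate with it. Allow two to three weeks on a 32-core node, ideally with 256 GB of RAM.

1. Remove contaminants, organelle contigs and duplicate haplotypes, and shorten the FASTA headers.
2. Run RepeatModeler2 with -LTRStruct, since LTR retrotransposons will probably dominate. The Dfam TE Tools container saves installation trouble.
3. Remove host genes from the library by searching against plant proteins cleared of transposon entries.
4. Classify unknowns with TEsorter, and inspect the 30 to 50 most abundant families with TE-Aid.
5. Run RepeatMasker with -lib, -xsmall, -gff and -a.
6. RepeatMasker can miss long tandem arrays, so run Tandem Repeats Finder (2 7 7 80 10 50 500 -d -h -l 10) on a copy with interspersed repeats hard-masked. Merge the hits into your total and soft mask.
7. Summarise RepeatMasker's output with buildSummary.pl, because the default .tbl can misreport custom categories. Use calcDivergenceFromAlign.pl for a divergence landscape.

Report megabases and percentage of assembly for Copia, Gypsy, other LTRs, LINEs, SINEs, DNA transposons, Helitrons, tandem repeats, unclassified and total, counting each base once. A total well over half, with a sizeable unclassified share, would be unsurprising. Give software versions and deposit the library.

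EDTA is a good alternative if you want intact elements and LTR insertion ages, while Earl Grey automates consensus refinement and figures. Class percentages can differ between pipelines even when totals agree, so ideally run two and report ranges. Whichever you use, spend Monday running 50 Mb through to the end before launching the whole genome.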